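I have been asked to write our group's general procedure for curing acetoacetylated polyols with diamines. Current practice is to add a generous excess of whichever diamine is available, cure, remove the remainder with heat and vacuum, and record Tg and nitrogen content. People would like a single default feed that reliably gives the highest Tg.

I cannot set a default until I know the spacer. With n atoms between its nitrogens, a diamine bound at one end could attack its own enamine and form a ring of n + 3.

For long spacers that ring is unfavorable. Pendant amines become crosslinks as the excess leaves, and Tg plateaus. I will recommend these diamines first.

With 1,3-diaminopropane, the ring is a six-membered aminal that seems to persist through stripping and joins no chains. Our generous excess would then lower Tg. I will flag other 1,3-diamines and 1,2-diamines too, although only by analogy.

For those, my procedure will specify 1.0–1.2 amine groups per acetoacetate. Each new polyol gets closely spaced feeds between 1 and 2.5 and a long diamine control, because the optimum is approximate and the mechanism only probable.

I will also require transition widths and infrared spectra before and after stripping. Bands at 1739 and 1238 cm⁻¹ without the 1714 ketone suggest rings. Swelling or rubbery modulus will be our acceptance test, since nitrogen can look right while Tg falls.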